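A plant biologist would naturally assume that a fungal extract's spot, level with the auxin standard on a chromatography plate, is auxin. Other metabolites can travel the same distance. The assignment needs the right colour, a stronger spot when the precursor tryptophan is supplied, and a test of activity in plants.

Similarly, a brain blot band may be labelled secreted amyloid precursor protein although it includes the full-length form. They migrate almost together and share the domain being detected, so another antibody must distinguish them. In both cases, position admits more candidates than the observer considers.

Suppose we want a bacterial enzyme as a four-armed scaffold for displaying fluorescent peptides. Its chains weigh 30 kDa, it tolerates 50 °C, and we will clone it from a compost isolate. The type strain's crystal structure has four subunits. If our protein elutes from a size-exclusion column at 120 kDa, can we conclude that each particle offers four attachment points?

Match the parts:

| Case | Observation | Expected | Also possible |
|---|---|---|---|
| Plate | Spot position | Auxin | Another metabolite |
| Blot | Band position | Secreted protein | Full-length protein |
| Column | Elution volume | Tetramer | Hexamer or mixture |

The conclusion would be premature. A hexamer can elute at the crystallographic tetramer's mass, so particles carrying six peptides could be described as carrying four. Nor will a distinguishing stain help, because these assemblies contain identical chains. They must be weighed.

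Check the isolate's sequence against the structure, since even one cysteine can change assembly. Run gels with and without reductant, and compare native masses with and without DTT if chains are linked. Use mass photometry near 100 nM and native mass spectrometry at several micromolar concentrations, requiring 120 kDa in the redox state intended for the scaffold.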